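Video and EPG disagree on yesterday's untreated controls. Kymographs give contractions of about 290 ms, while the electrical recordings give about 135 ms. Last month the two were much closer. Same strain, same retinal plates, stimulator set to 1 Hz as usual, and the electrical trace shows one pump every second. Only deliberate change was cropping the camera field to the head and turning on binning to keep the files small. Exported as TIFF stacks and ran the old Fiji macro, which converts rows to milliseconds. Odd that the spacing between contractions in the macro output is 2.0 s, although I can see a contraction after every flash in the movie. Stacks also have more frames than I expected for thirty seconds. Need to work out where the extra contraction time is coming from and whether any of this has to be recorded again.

The extra time is almost certainly a calibration error in the macro. Cropping and binning probably let the camera run twice as fast, while the macro still uses the old milliseconds per row. That would explain both the extra frames and contractions paced 1.0 s apart coming out at 2.0 s. Halving 290 ms gives 145 ms, close to the EPG's 135 ms, and movement needn't match the electrical timing exactly.

To confirm, I'll count the rows across ten contraction intervals and divide 10,000 ms by that number. The result should be half the macro's value and match the timestamps in the original camera files, since the TIFF export may have lost them. Then I'll enter the true interval and rerun everything acquired since the settings changed, checking that the spacing comes out at 1.0 s. Any smoothing or thresholds defined in frames need rescaling too, as does pixel size if I report distances.

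Nothing should need recording again. If the metadata are gone, the flashes calibrate each stack, and only movies with irregular frame timing and no timestamps would be worth repeating. From now on I'll fix the frame rate explicitly and make the macro ask for it.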